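Dear student,

It would be easy to conclude, from mosquitoes fed artificial meals, that their resident bacterium Wolbachia ignores blood. But those meals often contain heated plasma. With unheated plasma, its transcripts rise. The insects feed well either way, so nothing signals that heating has disabled some blood components. A conventional temperature treatment can spare the obvious function and remove a subtler one.

Now to your plan.

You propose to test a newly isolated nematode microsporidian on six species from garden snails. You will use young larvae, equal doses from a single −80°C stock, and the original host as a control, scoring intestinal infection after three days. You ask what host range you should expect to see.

You too are letting treated material speak for untreated, when its frailest activity may be gone. Your stock is the heated meal, and your control is the well-fed mosquito. I suspect that you'll find the easy hosts and could miss the difficult ones.

Your parasite is untested, but there is slim evidence that Nematocida ausubeli loses a marginal host during storage at −80°C. A permissive control cannot rule that out. Please plate spores straight after purification, never frozen, before calling any species uninfected. To learn whether your stock can be trusted, retest that preparation after storage, at the same dose, on the least susceptible host it infected when fresh.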